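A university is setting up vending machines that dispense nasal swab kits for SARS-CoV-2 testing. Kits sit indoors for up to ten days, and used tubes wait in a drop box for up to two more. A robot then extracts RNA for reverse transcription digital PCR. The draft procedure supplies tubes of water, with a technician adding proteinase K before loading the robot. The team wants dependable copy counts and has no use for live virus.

**What should change?** Dispense tubes that already contain proteinase K, at 0.4 mg/mL in 1 mL of nuclease-free water. Otherwise nasal RNases work unopposed in the drop box, and digital PCR cannot count destroyed targets.

**Will the enzyme survive the vending machine?** It should, since it lasts about two weeks in water at room temperature. Evidence is sparse, so test aged kits with virus in nasal fluid.

**What does the technician do now?** The technician heats the sealed tubes for 30 minutes each at 37°C and 75°C, presuming them infectious until inactivation is validated.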